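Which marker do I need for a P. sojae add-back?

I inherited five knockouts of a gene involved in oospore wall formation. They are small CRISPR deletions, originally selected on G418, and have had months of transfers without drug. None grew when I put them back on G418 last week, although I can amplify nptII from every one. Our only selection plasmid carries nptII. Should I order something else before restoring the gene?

You can probably use what you have. Your resident nptII appears to have gone silent, and a fully silent copy need not suppress a fresh one or reawaken under selection. The real danger is partial silencing, which lets many untransformed colonies through. Genomic PCR cannot distinguish these states, so qualify each line in three ways.

1. Retest it on 50 μg/ml G418 beside wild type and a resistant line, rejecting even faint growth.
2. Require undetectable nptII transcript by RT-PCR, with actin amplifying and the resistant line testing positive.
3. Regenerate protoplasts without plasmid. They should recover well on drug-free medium and yield nothing on G418.

Transform a qualifying line with fresh nptII and your add-back, carrying synonymous changes at the old guide sites in case Cas9 persists. Select at the same dose. This has been tested in few recipients, so include the no-plasmid plates again. If they stay empty, purify colonies through single zoospores, genotype them and check the restored transcript. If background persists in every line, switch to oxathiapiprolin selection.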